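An RNA biologist naturally assumes that a sequencing peak marks a cut. Yet libraries capturing only monophosphate ends miss hydroxyl ends. In Bacillus lacking RNase J1, these appear only after trimming, two nucleotides downstream. A method tuned to one kind of end misreports the others.

**Exercise**

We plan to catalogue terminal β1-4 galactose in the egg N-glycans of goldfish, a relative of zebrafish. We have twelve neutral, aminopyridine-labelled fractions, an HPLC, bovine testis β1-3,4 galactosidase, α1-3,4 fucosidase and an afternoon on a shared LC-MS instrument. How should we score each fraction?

**Solution**

Digestion, like capture, accepts only certain ends, so unfamiliar ones escape the tally. Here galactosidase corresponds to the capture step, and positive fractions could be called negative. Unlike the RNA, a missed glycan offers no displaced peak to warn you.

In zebrafish eggs, galactose joined β1-4 to galactose resists this galactosidase and shields the antenna's fucose from fucosidase. No shift, even with both enzymes and working controls, cannot prove absence. Goldfish may share this cap, so check.

Obtain compositions first, flagging hexoses beyond three core mannoses and one galactose per antenna. Digest aliquots, then examine resistant peaks by MS/MS, confirming suspected linkages against authentic standards. Score "absent" only when composition or structure excludes terminal β1-4 galactose in every peak, and leave doubtful fractions unresolved.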